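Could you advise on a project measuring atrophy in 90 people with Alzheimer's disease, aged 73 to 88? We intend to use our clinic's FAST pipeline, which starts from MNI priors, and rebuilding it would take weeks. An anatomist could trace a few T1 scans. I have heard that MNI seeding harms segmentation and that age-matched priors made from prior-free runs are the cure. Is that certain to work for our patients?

No, although it is worth trying. In healthy adults up to about 70, MNI seeding agrees with manual labels less well than no priors, and averages of seeded results retain some error. Age-matched averages of prior-free runs, kept active throughout, do best overall, beating no priors for gray matter but not clearly for white. Older, atrophied brains may respond differently, so test before spending those weeks.

Pick about ten patients spanning 73 to 88. Segment each with your present settings, with no priors, and with published prior-free averages for their age. For that last run, register the priors to the patient and use `-A` for the maps, `-a` for the transform and `-P` to retain them in the final classification.

If the volumes differ trivially beside the atrophy you hope to detect, keep your pipeline. Otherwise, have your anatomist trace those scans. For each tissue, calculate automatic minus manual volume and Dice overlap, 2|A∩B|/(|A|+|B|), where A and B are the automatic and manual masks. Adopt the closest option, and rebuild only if the age-matched priors win.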